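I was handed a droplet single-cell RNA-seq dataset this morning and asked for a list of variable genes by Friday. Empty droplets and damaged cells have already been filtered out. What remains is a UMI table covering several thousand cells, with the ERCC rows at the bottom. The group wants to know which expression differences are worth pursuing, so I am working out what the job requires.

Ordinarily I would fit variance = μ + φμ², with μ the mean count, but every handy source of φ can overstate the noise. The ERCCs are the most tempting. However, when all droplets receive the same RNA, spike-ins can still be strongly overdispersed while endogenous genes are almost exactly Poisson given droplet totals. Fitting the cells' own genes would absorb biology, and raw counts add var(N)/mean(N)² to φ just because the totals N differ. A needless 0.1 in φ doubles my baseline for a gene averaging ten UMIs.

So I will calculate the baseline directly.

1. I remove the spike-ins first, then add up the endogenous counts N_i for each of my n cells.
2. I turn each gene's counts k_i into fractions, X_i = k_i/N_i, and take no logs.
3. I find the pooled mean, M = Σk_i/ΣN_i.
4. I find the depth-weighted variance, V = ΣN_i(X_i − M)²/(n − 1).
5. I set technical noise at V = M, with no dispersion or zero-inflation term.
6. I score by V/M, simulate many datasets from Poisson(N_i × M), and compare their scores with mine to choose a cutoff that controls the false discovery rate.

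Slight residual noise is plausible, especially for genes above about 0.1% of all counts, so I'll see whether abundant hits also clear 1 + 0.01μ. Plenty of genes may pass, which makes effect size important.

The evidence amounts to a few controls, and reports from other groups conflict, so I need my own check. On a log–log plot of V against M, weak genes should hug the identity line, as should nearly all endogenous genes in a homogeneous RNA control, if we have one. Neither elevated ERCCs nor a growing excess among the cells' abundant genes is a reason to refit.

My report will note that uneven lysis could contribute to that excess. I won't assume any of this transfers to plates or non-UMI counts.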